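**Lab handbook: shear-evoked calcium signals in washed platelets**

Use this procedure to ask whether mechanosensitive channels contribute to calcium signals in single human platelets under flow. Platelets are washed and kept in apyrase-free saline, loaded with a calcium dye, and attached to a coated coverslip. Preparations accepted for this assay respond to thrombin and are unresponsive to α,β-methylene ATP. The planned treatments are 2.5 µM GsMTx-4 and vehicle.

1. Keep to the two planned treatments. Extra arms with the antagonist NF449 are needed when working P2X1 channels could feed the readout, as they do in whole-blood thrombus growth, because GsMTx-4 inhibits P2X1 calcium responses by around 40% in washed platelets protected by apyrase. Our platelets have no apyrase and do not respond to the P2X1 agonist. The channel is already desensitised, leaving nothing for either drug to block there.

2. Prepare the cells as described above, since the choice of controls rests on that preparation.

3. Divide each donor's suspension between 2.5 µM GsMTx-4 and an equal volume of vehicle. Pairing keeps donor variation out of the comparison.

4. Record both portions with identical shear, external calcium and imaging settings. Alternate which goes first, so that platelet ageing does not favour one treatment.

5. Summarise the signal per donor, because cells from one person are not independent replicates.

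6. Calculate 100 × (1 − treated signal/vehicle signal), and report it as the percentage of the shear response inhibited by GsMTx-4.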